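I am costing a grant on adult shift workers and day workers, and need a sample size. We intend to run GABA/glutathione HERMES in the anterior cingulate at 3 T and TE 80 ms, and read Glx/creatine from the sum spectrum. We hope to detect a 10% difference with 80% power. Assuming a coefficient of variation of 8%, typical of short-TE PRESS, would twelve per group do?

You are borrowing the variability of one method to plan for another. Observed spread includes each method's own error, so it need not transfer even when the target is the same. Your sum-spectrum coefficient of variation (CV) could be 19–25%, and twelve per group would then usually miss the effect.

Surprisingly, adult Glx from the unsubtracted sum can be more variable than from the GABA difference spectrum, at 10–17%, and can correlate with linewidth. Overlapping signals may be responsible. Neither reliably reproduces the PRESS ordering of participants, so a conversion factor won't help.

Budget for short-TE PRESS in the same voxel as your primary measure. The rule 16 × (CV/10)² gives about ten per group at a CV of 8%, against 60–100 for the sum. Published experience is mixed, so check CVs and linewidth correlations in local data before committing.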